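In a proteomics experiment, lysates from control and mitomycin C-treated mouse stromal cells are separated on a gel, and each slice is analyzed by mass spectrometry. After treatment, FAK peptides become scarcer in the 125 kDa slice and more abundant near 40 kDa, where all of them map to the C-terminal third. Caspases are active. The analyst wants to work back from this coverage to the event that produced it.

First repeat the treatment in cells lacking full-length FAK but retaining its internal transcription unit. The logic follows from what a slice contains:

C-terminal signal at 40 kDa = FAK fragments + FRNK.

FRNK is separately transcribed, can be induced by DNA damage, and shares FAK's C-terminal peptides. Its synthesis, combined with independent FAK loss, shifts coverage as cutting would, whatever caspases are doing. Removing the parent sets the fragment term to zero, so any remaining induction reflects separate production. Read the coverage boundary as a candidate cleavage site only if the signal requires FAK.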